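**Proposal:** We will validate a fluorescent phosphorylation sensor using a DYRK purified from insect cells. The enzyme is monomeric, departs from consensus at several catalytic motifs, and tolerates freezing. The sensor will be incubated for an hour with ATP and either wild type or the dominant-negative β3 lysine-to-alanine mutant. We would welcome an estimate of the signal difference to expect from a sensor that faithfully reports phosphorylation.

**Review:** The negative sample here contains the whole catalyst, altered at one position. Something turned down in this way can still do considerable work, especially when its product has time to accumulate. Plant cells with an inducible gene for making auxin illustrate the danger: leakage alone can stimulate growth, so deliberate induction appears useless.

Your mutant corresponds to those uninduced cells. Over an hour it could approach the same plateau as wild type, and you would reject a good sensor as responding to mere binding.

Expect anything from a large difference to about twofold, and less if the reaction saturates. In divergent DYRKs, the lysine mutant can preserve about half of normal activity, though that finding rests on one enzyme and a generic substrate. Its dominant negativity is no reassurance, because strong suppression can accompany that much activity and be absent from far less active mutants.

Please add activation-loop substitutions, including tyrosine to phenylalanine, and a catalytic-aspartate mutant. Establish linear conditions with wild type on a generic substrate, then assay the entire panel at equal concentrations beside a mock purification. Validate the sensor against whichever well-behaved mutant reads near the mock.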